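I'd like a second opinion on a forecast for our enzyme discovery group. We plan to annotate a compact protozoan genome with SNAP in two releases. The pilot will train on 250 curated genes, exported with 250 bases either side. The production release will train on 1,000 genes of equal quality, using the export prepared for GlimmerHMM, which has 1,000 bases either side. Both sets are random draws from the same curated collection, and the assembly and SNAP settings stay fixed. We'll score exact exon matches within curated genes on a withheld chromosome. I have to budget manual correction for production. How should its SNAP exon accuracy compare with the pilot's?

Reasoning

Four times as many genes should improve SNAP's splice site and coding models, so my starting expectation is a modest gain. Curation quality, sampling, assembly and settings are matched, and the withheld chromosome guards against leakage. That leaves the flank length as the other thing that changes.

SNAP learns its intergenic model from the sequence outside the annotated genes in its training records. In a compact protozoan genome, neighbouring genes are often only a few hundred bases apart. A 250 base flank should be mostly noncoding, whereas a 1,000 base flank will often run into the next gene. If each exported record annotates only its central gene, as I would expect, that neighbouring coding sequence gets taught to SNAP as intergenic.

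This matters because exons are recognised by how much better they fit the coding model than the alternatives. A background that resembles coding sequence erodes that contrast, so real exons can be dropped or truncated. More genes will not average this away, since they bring the same bias. The export's suitability for GlimmerHMM tells me little, because that program has its own training procedure.

Would the scoring hide the damage? Restricting it to curated genes avoids penalising correct predictions of unannotated genes, but missed exons and wrong boundaries still count, and those are the errors I expect.

My forecast is that production will probably have lower exact exon accuracy than the pilot despite its larger training set. I am moderately confident of the direction, while the size depends on actual gene spacing. With the export as it stands, I would budget more correction per gene than for the pilot. The better plan is to re-export the 1,000 genes with 250 base flanks, after which I would expect accuracy to match or modestly exceed the pilot's.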